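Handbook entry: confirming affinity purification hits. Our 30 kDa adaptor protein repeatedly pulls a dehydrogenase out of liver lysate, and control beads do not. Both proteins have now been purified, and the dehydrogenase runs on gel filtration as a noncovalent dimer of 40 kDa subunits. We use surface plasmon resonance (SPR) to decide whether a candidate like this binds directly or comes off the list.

Most people immobilize each protein in turn and inject the other. Start there, without acidic regeneration. If both runs are blank, continue, because a site between subunits stays buried either way, whereas lysate may offer free subunits.

1. Amine-couple the dehydrogenase sparsely, with light activation, and record the response. Most dimers should then have one tether.
2. Pulse with 10 mM glycine for 30–60 seconds, stepping from pH 3 toward pH 2 only as needed. This releases untethered subunits.
3. Confirm in running buffer that the immobilized response has halved. Otherwise, a negative result settles nothing.
4. Reinject adaptor at 0.05–25 µM, since the interface is now exposed. For one site per subunit, saturation should equal the remaining response × 30/40.
5. Inject unrelated analytes, and pass adaptor over an unrelated acid-treated protein, because acid can make proteins sticky.

Keep a specific, concentration-dependent hit, noting which form binds. Drop it if the verified monomer is also negative. This procedure rests on one protein pair, so check positives independently with interface peptides.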